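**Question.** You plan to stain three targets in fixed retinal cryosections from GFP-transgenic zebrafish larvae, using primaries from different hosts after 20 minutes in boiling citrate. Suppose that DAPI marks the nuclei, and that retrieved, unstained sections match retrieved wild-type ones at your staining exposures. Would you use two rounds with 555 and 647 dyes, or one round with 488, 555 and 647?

**Model answer.** Reusing a reporter's channel relies on processing to erase a signal, and signals can outlast rough handling. Bacterial DNA in ethanol-preserved milk, for example, can remain detectable after a digestion that removes host DNA. Likewise, boiling can spare rod YFP, which then passes for 488 staining. Laboratories differ on this, so each line needs checking.

However, a false positive requires leftover fluorescence, and the question supplies that very check. After the exact treatment, at the relevant exposure, this GFP line is at background. Its green channel is free, so stain all three targets in one round, with the ordinary antibody controls.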